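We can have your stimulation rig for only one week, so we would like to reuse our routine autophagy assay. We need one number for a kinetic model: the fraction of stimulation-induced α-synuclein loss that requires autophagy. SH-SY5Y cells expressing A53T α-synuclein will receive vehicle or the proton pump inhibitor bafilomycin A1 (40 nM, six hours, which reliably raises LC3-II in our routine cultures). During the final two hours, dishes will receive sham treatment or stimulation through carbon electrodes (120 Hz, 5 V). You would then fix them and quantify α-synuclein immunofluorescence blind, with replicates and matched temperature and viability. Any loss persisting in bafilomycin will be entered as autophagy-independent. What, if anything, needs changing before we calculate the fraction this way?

The assay registers antibody-accessible α-synuclein remaining in fixed cells. Blinding, sham treatment and matched temperature and viability deal with scoring bias, heating and cell death. The four hours of pretreatment may raise the starting level, but comparing each stimulated group with its own sham largely accommodates that.

The calculation also requires that degradation stays blocked during stimulation. Raised LC3-II in routine cultures cannot establish this, because a partial block also raises it, and those cultures were unstimulated. Bafilomycin acts through lysosomal acidification, which depends on pump activity, counter-ion movement and proton leak. Stimulation could alter that balance, and carbon electrodes could adsorb or degrade a hydrophobic drug present at only 40 nM. Tight binding during pretreatment makes drug depletion less worrying, but does not guarantee that lysosomes stay inactive. If degradation partly resumes, autophagic loss will be entered as autophagy-independent. LC3-II accumulated over the preceding four hours could easily conceal this.

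Could protein disappear without being degraded? Lysosomal inhibition can promote α-synuclein release, including from autophagic compartments, and stimulation may add to it. Living cells can do this, so matched viability does not exclude it. The drug could therefore divert protein into the medium, again inflating the apparently independent share.

Finally, bafilomycin also blocks lysosomal degradation of material delivered by other routes, so even a complete block measures lysosomal dependence more directly than autophagy dependence.

I would keep the four groups but make two additions during the rig week. Measure lysosomal proteolysis in parallel dishes across the stimulation period, using a degradation reporter established beforehand, and measure α-synuclein in the medium from every group. If the block holds and release cannot explain the remaining loss, calculate the fraction and label it lysosome-dependent. Otherwise, report only bafilomycin-sensitive loss, and do not enter the remainder as autophagy-independent.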